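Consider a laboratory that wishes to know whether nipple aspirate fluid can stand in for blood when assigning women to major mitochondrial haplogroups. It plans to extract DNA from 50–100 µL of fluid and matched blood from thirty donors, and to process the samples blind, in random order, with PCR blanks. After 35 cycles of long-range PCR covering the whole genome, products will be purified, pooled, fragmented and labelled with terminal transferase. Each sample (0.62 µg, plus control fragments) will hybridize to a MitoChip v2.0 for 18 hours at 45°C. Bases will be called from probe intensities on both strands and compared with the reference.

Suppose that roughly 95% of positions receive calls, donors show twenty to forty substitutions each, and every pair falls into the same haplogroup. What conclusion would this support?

The comparison depends on the array reading the positions that define haplogroups. Could hybridization errors invent or hide enough variants to mislead it? Resequencing arrays struggle with C-rich stretches, insertions, deletions and closely spaced variants, but with both strands interrogated, ambiguous signals mostly become no-calls. Twenty to forty substitutions per donor is also the ordinary range for human mitochondrial genomes. Even a 1% error rate would add roughly 150 more.

A major haplogroup is recognized by several linked substitutions along a known tree. Losing 5% of positions would leave most of these readable, and a few stray calls would not assemble the signature of another lineage. Nor would random errors make thirty blindly processed pairs agree. Miscalling is therefore too limited to alter these assignments.

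The result would support using nipple aspirate fluid in place of blood for major haplogroup assignment by this method. Agreement in all thirty pairs puts the true concordance above roughly 90%, with 95% confidence, among women who yield comparable samples.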